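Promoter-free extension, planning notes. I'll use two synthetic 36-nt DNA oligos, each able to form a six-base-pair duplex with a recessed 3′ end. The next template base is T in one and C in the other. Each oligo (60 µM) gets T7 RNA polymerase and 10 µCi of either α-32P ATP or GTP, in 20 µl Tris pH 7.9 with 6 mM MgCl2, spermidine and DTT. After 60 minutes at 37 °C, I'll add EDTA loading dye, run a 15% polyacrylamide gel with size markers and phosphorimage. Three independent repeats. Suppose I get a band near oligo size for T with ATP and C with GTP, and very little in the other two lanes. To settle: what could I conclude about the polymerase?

Let's draw the four lanes as a square, with template T or C down the side and ATP or GTP across the top. The signal falls on the Watson-Crick diagonal. Because the label is on the α-phosphate, a band near oligo size that survives electrophoresis most naturally means that a nucleoside monophosphate has been joined to the DNA.

Could we be seeing untemplated tailing, or label sticking to the oligo? Either might favour one nucleotide or one oligo, as might a poor batch of label. To mislead us, though, the preference would have to reverse between the oligos in exactly the way base pairing predicts. Each oligo and each label works in one lane and fails in another, so those explanations are poor.

Could the band be free RNA? With only one NTP, at roughly 0.2 µM for a typical specific activity of 3,000 Ci/mmol, the enzyme would have to start a chain and slip repeatedly to make a homopolymer. That is very inefficient at this concentration, and we would expect a ladder or smear, not a discrete band that happens to match the oligo in both cases.

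We should also ask what the duplex is. At 60 µM, a sequence that can fold back on itself may also pair with a second copy. Both arrangements present the same recessed end and the same next base, so this limits what we can say about structure without affecting the evidence for templating.

We could therefore conclude that T7 RNA polymerase, without a promoter, can add a ribonucleotide to a recessed DNA 3′ end, choosing it by complementarity to the next template base, at least for these two pairings. We would not yet have shown whether the substrate is a hairpin or a dimer, exactly how many residues are added, or that extension is efficient or processive.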